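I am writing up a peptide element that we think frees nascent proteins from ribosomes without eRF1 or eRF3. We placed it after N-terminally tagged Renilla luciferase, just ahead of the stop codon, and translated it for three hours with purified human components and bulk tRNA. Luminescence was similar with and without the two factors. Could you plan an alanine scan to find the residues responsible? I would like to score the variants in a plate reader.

First establish that the element does anything, because plain luciferase might give the same readings. Given hours without release factors, ribosomes seem to decode stops with mismatched tRNAs, making elongated enzyme that can remain active. Your screen could then score every variant as functional.

Build a matched control with an ordinary stop and no element. In both constructs, count codons to the following in-frame stop and the transcript end, multiply by 0.11 kDa, and pick a gel that separates those products. Translate each with and without the factors, then blot for the tag before and after RNase A treatment.

The decisive requirement is that the ordinary stop gives larger, RNase-resistant products in the same factor-free mixture. Experience differs among labs, so verify this yourself. If it gives none, you cannot yet claim independence, and you should blot your cell-derived components for both factors.

If the control shifts while your element still yields tRNA-free protein of the expected size, begin the scan. Score each variant by the fraction of its whole lane found in longer products.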